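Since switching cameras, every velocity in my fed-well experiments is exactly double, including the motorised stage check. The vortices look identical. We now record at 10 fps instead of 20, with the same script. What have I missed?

Your script is almost certainly still assuming 20 fps. Frames are now 0.10 s apart, so everything moves twice as far between them, and dividing by the old 0.05 s gives exactly double the velocity. Every vector is scaled equally, which is why the vortices look identical and the stage check is affected too.

1. Set the frame rate to 10 fps, or the interval to 0.10 s. Search for hard-coded values in any configuration files and plotting code as well.
2. Rerun the stage check. It should now match the commanded speed.
3. Reprocess the new recordings, or simply halve their velocities, vorticities and shear rates. Any time axes calculated from the old interval need doubling. Your earlier 20 fps results stand.

If the script turns out to be using 0.10 s already, image a stage micrometer, since different pixel size or binning on the new camera could also give a factor of two. To prevent a repeat, have the script read the interval from each recording's timestamps.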